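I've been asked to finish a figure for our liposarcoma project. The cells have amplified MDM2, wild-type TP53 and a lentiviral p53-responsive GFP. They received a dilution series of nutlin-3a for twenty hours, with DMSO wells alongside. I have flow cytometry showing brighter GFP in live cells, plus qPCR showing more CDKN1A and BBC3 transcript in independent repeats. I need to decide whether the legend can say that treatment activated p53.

Could anything raise both readouts while bypassing p53? The case I know involves intercalators that loosen nucleosomes. Doxorubicin is among those that can turn on an integrated reporter in cells lacking p53, and at least one raises the endogenous transcripts as well. With that sort of compound, I couldn't count qPCR as confirmation. I'd need an isogenic p53-deficient line, plus bleomycin or etoposide to show what DNA damage does when histones stay put. That effect hasn't been consistent between labs, so I would use the same comparison to check it here if we ever took on an intercalator.

These cells got nutlin-3a, though. It occupies the p53-binding pocket of MDM2 and keeps p53 from being degraded. It doesn't intercalate or strip histones from DNA, so that alternative explanation has no footing. The genotype also suits the drug's known action.

I'll do the ordinary analysis, plotting median GFP per live cell against dose and showing reference-normalized transcripts relative to DMSO. The legend will say that nutlin-3a activated p53.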